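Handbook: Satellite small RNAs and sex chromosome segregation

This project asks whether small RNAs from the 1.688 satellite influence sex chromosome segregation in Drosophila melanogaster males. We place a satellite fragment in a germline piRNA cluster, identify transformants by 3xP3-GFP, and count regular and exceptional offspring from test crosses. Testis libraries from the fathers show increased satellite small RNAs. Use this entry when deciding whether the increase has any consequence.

1. Remove the marker before accepting unchanged offspring counts. A strong promoter inside a cluster can mask an effect despite confirmed overexpression, perhaps by misrouting transcripts. Evidence is limited to one construct in one cluster, so test yours directly.

2. Cross a loxP-flanked marker to Cre, recover GFP-negative chromosomes, and breed Cre away. Otherwise, edit it out or rebuild. Verify marker loss and insert retention by PCR, since lost fluorescence proves neither.

3. Score parental, marked, and unmarked chromosomes in one background, sequencing small RNAs from each. Base your conclusion on the unmarked allele.

4. Inspect host cluster output and include an unmarked empty insertion, because inserting DNA can itself disturb the cluster.

5. Raise the RNAs from the native satellite for independent support. Kipferl knockout qualifies only after replicated sequencing shows a small RNA increase in testes of the scored genotype. It affects other repeats, so it is insufficient alone.

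6. Infer probable masking if an effect emerges only after excision and step 5 agrees. If the unmarked allele raises the RNAs without consequence, limit that null to the dose and genotype tested.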